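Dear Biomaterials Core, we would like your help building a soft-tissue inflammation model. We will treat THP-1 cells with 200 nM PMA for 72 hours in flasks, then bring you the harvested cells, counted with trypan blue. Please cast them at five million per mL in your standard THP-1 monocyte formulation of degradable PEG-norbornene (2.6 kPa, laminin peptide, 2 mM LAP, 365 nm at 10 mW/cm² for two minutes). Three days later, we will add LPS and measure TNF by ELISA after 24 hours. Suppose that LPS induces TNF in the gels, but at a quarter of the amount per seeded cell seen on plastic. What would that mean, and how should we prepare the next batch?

TNF per seeded cell combines how many cells survive, how much each secretes and how much reaches the medium. Before crediting a soft matrix with calming macrophages, I want to know which of those changed.

Transport could contribute, since LPS aggregates and TNF is a trimer of about 51 kDa. Still, a loose, degradable gel and 24 hours of collection make me doubt that it explains the whole fourfold gap. The laminin peptide and low stiffness could alter activation, but those are intended features of the model. The light dose is 1.2 J/cm², ordinarily tolerable with 2 mM LAP.

That tolerance, though, belongs to a formulation used for monocytes. PMA does more than differentiate them: it raises oxidant production, makes them strongly adherent and largely stops division. These cells will be stripped from a flask and then exposed to polymerization radicals while potentially injured and already under oxidative stress. Trypan blue only shows intact membranes before casting, so it misses death over the next three days, and survivors will not replace the losses. Cells on plastic escape the radicals and readily reattach. A quarter as many survivors secreting normally would give exactly this result, though labs report mixed results on whether pre-differentiated THP-1 cells survive encapsulation worse than monocytes.

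I can remove both the harvest injury and the radical exposure of primed cells by reversing the order. PMA is small enough to enter the gel, and the standard formulation would then be used on the cells it was designed for.

I would read the shortfall as probably fewer living cells, with moderate confidence because survival is unmeasured. For the next batch, cast undifferentiated THP-1 cells in the unchanged formulation, give the 72-hour PMA treatment in the gel, then wash and rest three days before LPS. Normalize TNF to live cells counted in matched gels and plastic wells at stimulation.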